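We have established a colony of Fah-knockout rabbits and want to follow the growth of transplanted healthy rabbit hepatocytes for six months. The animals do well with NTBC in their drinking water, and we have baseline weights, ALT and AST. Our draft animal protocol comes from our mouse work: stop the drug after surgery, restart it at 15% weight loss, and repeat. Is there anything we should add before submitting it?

**Best answer:** Add a calibration in untransplanted rabbits, because your draft assumes that weight warns you in time. That works in mice, but in Fah-deficient rats weight follows liver enzymes unreliably, and rescue tends to come too late.

Rats are therefore cycled by date: 7 days at 0.2 mg/L NTBC, then 4 days at 5 mg/L, beginning a week before transplantation. Even at that reduced dose, nine-day injury phases can kill about half. Those settings rest on limited evidence and cannot be assumed to suit rabbits, so find your own in small groups:

1. Identify a concentration that causes substantial injury but allows longer survival than withdrawal.
2. Alternate it with full protection, varying the length of the injury phase.
3. Choose the longest phase tolerated repeatedly, judging by survival, enzymes and fibrosis.
4. Confirm hepatocyte proliferation with Ki67 staining.

Plot weight against ALT and AST throughout. If the enzymes climb while weight holds, fix the rescue dates in advance. Weight loss or illness can then justify earlier rescue or euthanasia, but looking healthy never justifies a delay.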